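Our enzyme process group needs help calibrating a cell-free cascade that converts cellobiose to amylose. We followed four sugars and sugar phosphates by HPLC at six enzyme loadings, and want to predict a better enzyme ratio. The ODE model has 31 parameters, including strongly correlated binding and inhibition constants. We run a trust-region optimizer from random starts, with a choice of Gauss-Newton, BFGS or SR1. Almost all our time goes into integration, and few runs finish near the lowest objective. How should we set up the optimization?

The main decision is to compute steps in the plane of the gradient and Newton direction. Solving the whole subproblem exactly is tempting when integration dominates, yet it usually lowers the number of successful starts per gradient evaluation. All three of your Hessians are approximations, and an exact solver probably acts on more of their errors. In particular, do not expect SR1's negative curvature to help.

Set finite, chemically plausible bounds, because very wide ones generally hurt. Then, given gradient g, approximate Hessian B and radius Δ, proceed as follows.

1. Record in v how far each parameter lies from the bound that −g points toward. Form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Calculate −H⁺ĝ with SVD-based least squares, which copes with singular matrices. If H has a negative eigenvalue beyond roundoff, use the eigenvector of the most negative one instead.
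3. Orthonormalize that vector and ĝ to make Q, keeping one column if they are parallel.
4. Find the exact minimizer of ĝᵀQq + ½qᵀQᵀHQq for ‖q‖ ≤ Δ. Your step is DQq.
5. When it crosses a bound, compare truncation, a constrained gradient step and reflection, repeated if needed. Take the greatest predicted decrease, and refuse any predicted increase.

For a possible further gain, begin with Gauss-Newton while updating BFGS in the background. Change to BFGS for good once the radius has stayed the same for 50 consecutive iterations. The benefit is typically modest, and some models do worse.

Labs disagree about the solvers, and the explanation is unproven, so test both on your cascade from identical starts. Call a run successful if it ends within two negative log-likelihood units of the best fit found by either. Compare successes per gradient evaluation and raw successes, since early stopping can flatter the ratio. Also log unchanged radii and indefinite H. Choose exact steps if they win convincingly.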